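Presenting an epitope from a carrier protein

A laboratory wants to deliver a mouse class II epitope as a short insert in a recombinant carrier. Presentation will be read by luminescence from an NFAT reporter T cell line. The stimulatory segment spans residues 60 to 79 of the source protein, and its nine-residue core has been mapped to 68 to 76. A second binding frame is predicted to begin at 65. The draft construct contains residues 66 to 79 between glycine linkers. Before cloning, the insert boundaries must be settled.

Begin the insert four native residues before the core. With the first core position, P1, at residue 68, this P-4 position is 64.

The draft starts at P-2, which preserves the conserved backbone hydrogen bonds. However, native residues farther out can also contribute to potency. A linker supplies length without their side chains, so it replaces them only partly. The loss can be severalfold in a free peptide, and roughly twofold may remain inside a carrier. Keep residue 65 even though it anchors another frame, unless testing favors its removal or the experiment requires a single register.

To check the boundary, build inserts starting at 60, 64, 65 and 66, plus a version starting at 64 with glycines at 64 and 65. Keep the core, C-terminal boundary and carrier identical. Titrate them together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Accept a shorter insert only if both EC50 and maximum repeatedly match the longest. This default rests mainly on one epitope and one allele, so yours may tolerate less.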